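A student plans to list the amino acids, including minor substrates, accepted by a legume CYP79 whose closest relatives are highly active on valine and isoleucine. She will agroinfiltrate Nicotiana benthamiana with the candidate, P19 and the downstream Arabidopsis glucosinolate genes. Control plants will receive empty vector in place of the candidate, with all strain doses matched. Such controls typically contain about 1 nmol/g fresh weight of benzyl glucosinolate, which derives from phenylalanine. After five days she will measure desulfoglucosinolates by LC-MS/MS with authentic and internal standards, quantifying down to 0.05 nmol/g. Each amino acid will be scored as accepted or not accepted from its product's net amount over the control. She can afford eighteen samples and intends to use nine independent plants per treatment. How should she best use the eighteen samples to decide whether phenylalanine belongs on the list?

The control's 1 nmol/g of benzyl glucosinolate is twenty times the quantification limit, so detection is not the difficulty. That background tells us that the leaf already supplies some phenylalanine-derived precursor to the introduced pathway. Subtracting it is valid only if it stays the same when the candidate is present.

Consider what the candidate will probably do. If it resembles its relatives, it will make large amounts of valine and isoleucine oximes. These pass through the same downstream enzymes as the phenylalanine oxime, and draw on the same glutathione and activated sulfate. Competition could therefore lower the background. Suppose it falls from 1 to 0.4 nmol/g while the candidate contributes a real 0.4. The student would calculate a net of minus 0.2 and reject a true substrate. The reverse is also possible, since abundant oximes could stress the leaf or occupy enzymes that normally dispose of the endogenous precursor, raising benzyl glucosinolate without any candidate activity on phenylalanine.

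Agrobacterium and P19 also affect the leaf, but matched strain doses account for them. Empty vector cannot account for heavy traffic through the pathway, and nine replicates would only measure a biased difference more precisely. Feeding labeled phenylalanine would not settle matters either, because both routes would use it.

What she needs is a control with similar traffic but no added ability to convert phenylalanine. An inactive mutant of the candidate would make no oximes, so this must be an active CYP79 specific for valine and isoleucine. We cannot know beforehand how far the background will move, but the risk is substantial when the aim is to find minor substrates.

She should use six plants each for empty vector, the candidate and that comparator. The comparator's lack of activity on phenylalanine must be established independently, as in a direct enzyme assay, and its valine and isoleucine products should reach levels similar to the candidate's in her samples. Comparing it with empty vector then reveals the background shift, while a clear excess of benzyl glucosinolate in the candidate over the comparator is good grounds for listing phenylalanine. Without that excess, she should report activity as not detected under these conditions.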